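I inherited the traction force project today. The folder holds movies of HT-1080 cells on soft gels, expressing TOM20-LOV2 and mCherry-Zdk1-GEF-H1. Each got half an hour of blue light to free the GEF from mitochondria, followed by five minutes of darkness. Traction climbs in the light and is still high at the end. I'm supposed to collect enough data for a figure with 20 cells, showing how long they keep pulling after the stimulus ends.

If I rushed this, I'd report mechanical memory in cells whose stimulus may never have ended. LOV2 reverts in tens of seconds, but the GEF also has to be mobile and find an accessible anchor. Plain TOM20-LOV2 tends to aggregate and recaptures this cargo poorly, even when release looks fine. I'll check the old mCherry frames first, expecting that the cytosol may still be bright.

For new recordings, the anchor matters most. Unless ours shows full recapture, I'll put moxBFP between TOM20 and LOV2, with a coiled-coil linker on each side. That channel gets imaged last, or I'll release cargo just by looking.

The new anchor won't rescue every cell. After exposures this long I should expect to lose about half, so 20 usable cells means recording at least 40.

Five dark minutes is also too optimistic. I'll pilot about 3 µW near 427 nm for 30 minutes, three downward steps over 10 minutes, and 33 minutes of darkness, adjusting power against release on our microscope.

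For cytosolic GEF, I'll take the minimum epifluorescence intensity in a patch without nucleus or crowded mitochondria. TIRF can vary too much between sessions to pool. After bleach correction, each cell gets

R = (F_lit − F_end)/(F_lit − F_base),

where base is before light, lit is full release and end is after darkness. Complete recovery gives 1. I also want to see mitochondria regain the cargo, and I'll look for clumps. If I fit decays, both plateau and rate stay free, since forcing a return to baseline assumes what I'm checking.

Only cells that recapture go into the traction figure, and the legend will say how many I dropped. Pooling everything would make successes and failures look like uniform partial recovery.

The evidence behind the redesign is narrow and its benefit unmeasured, so I'll revise my numbers after the pilot. If traction persists with the GEF back on mitochondria, then I can consider memory.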